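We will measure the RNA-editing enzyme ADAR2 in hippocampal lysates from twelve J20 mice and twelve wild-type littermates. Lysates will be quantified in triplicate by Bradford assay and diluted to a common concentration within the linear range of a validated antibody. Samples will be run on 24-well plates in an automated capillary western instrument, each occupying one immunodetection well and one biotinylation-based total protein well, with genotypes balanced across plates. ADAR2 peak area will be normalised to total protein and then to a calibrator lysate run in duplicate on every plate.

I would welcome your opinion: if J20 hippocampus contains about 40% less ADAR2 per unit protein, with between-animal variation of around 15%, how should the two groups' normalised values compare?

Following an ADAR2 molecule through your procedure, its most vulnerable period is between dissection and denaturation, when it must be released from the nucleus and escape proteases. Incomplete extraction or degradation could lower its signal, but to distort the comparison it would have to affect one genotype substantially more. Hiding your difference would require wild-type samples to lose about 40% more of their ADAR2. With ordinary cold lysis, inhibitors and matched handling, I see no reason to expect that. Once heated in SDS, the protein can wait on the plate with little change, and the antibody needs only its epitope, not its editing activity.

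The molecule is then drawn into one capillary, separated and immobilised, while the proteins used to normalise it travel through another. Your total protein measurement therefore corrects errors in the shared lysate dilution, but not pipetting or capture differences specific to either capillary. Those errors add noise, though they have no reason to follow genotype. As a rough estimate, 10% variation in each measurement, combined with 15% between animals, gives about 21% overall. With twelve mice per group, that means a standard error of about 8 to 9% on the ratio of means, which is small beside a 40% reduction. Technical scatter would need to be several times larger to obscure it. Your Bradford matching already limits loading differences, and the calibrator and balanced layout deal with shifts between plates.

You should see J20 values averaging about 0.6 times the wild-type values, with a rough 95% interval of 0.5 to 0.7 for that ratio. If the calibrator resembles wild-type lysate, the groups will centre near 0.6 and 1.0, and a different calibrator would simply rescale both. A few individual animals may overlap, but the group difference should be clear, and the design is sound as planned.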